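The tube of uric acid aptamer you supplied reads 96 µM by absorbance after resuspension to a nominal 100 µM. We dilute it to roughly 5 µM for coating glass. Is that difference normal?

Yes, that is normal. A 4% difference is within the combined uncertainty of the stated yield, your resuspension volume and the absorbance reading, and agreement within about 10% is generally fine for an oligo.

Your usual 1 in 20 dilution gives 4.8 µM, which should make no practical difference to the coating. For exactly 5 µM, make 5.2 µL of stock up to 100 µL. Record it as 96 µM, freeze the remainder in small aliquots at −20 °C, and go ahead with coating.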